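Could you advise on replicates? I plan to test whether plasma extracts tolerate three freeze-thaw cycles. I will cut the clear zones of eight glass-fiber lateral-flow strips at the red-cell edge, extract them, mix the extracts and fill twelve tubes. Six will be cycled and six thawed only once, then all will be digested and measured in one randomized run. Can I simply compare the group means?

Instrument drift is the usual concern, but your randomized run keeps it from systematically favouring either group.

What catches my eye is that you are sampling an uneven source, which misleads when groups receive different parts of it. In ancient dental plaque, a changing mix of two related bacteria can masquerade as one species evolving. On these strips, the 5 mm nearest the red cells can give nearly twice the protein per area of the rest, so unequal cuts could imitate damage.

That requires the cuts to differ between groups, however, and all your tubes come from one mixture. The rich band may raise the starting concentration, but it raises it equally in all twelve.

Cut as planned, treat each tube as a technical replicate, and report the ratio of cycled to control means with its confidence interval.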